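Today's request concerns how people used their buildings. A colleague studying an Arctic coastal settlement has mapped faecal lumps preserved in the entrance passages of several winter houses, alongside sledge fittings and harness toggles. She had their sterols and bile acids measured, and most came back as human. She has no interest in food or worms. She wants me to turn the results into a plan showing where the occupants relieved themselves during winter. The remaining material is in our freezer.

Harnesses mean dogs, and dogs could have sheltered in those passages. Faeces with a human lipid profile can prove rich in dog DNA, so plotting the chemistry as it stands might turn a kennel into a toilet. Few such mismatches are documented, and I can only learn whether we have any by testing.

Every discrete lump going on the plan needs host DNA, whatever its appearance. I will extract about 0.25 g from each centre, shotgun sequence 2–4 million reads, and classify unique reads of 24 bases or more against a broad database. Then I will tabulate dog counts, human counts and the dog share of their sum. There is no established threshold, so blanks, floor sediment and faeces of secure origin will provide my comparisons. The reads should be short, with C-to-T damage at their ends. I will also ask whether dogs were eaten here.

A point gets a human symbol when both tests agree. Mostly dog DNA earns "possibly canine," and unusable DNA earns "unconfirmed." Trampled mixtures cannot be given a single producer.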